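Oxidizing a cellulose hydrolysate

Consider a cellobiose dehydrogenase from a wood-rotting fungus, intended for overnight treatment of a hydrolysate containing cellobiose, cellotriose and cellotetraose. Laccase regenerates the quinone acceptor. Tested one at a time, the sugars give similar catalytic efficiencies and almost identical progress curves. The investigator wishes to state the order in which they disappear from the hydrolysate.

Incubate the three sugars together under the intended conversion conditions, and quantify every sugar and acid chromatographically at several times before completion. Matching separate curves cannot establish the order, because longer chains may be favored once the sugars compete. For each length, confirm that sugar plus acid stays constant and calculate f = acid/(acid + sugar). The selectivity for A over B is ln(1 − fA)/ln(1 − fB), and a value reliably above one means that A goes first. Evidence for unexpected long-chain preference is limited to one enzyme, so let the mixture decide.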